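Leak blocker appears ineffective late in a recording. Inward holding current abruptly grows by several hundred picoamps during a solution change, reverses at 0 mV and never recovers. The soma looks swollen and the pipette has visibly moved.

This is almost certainly a lost seal, caused by pipette movement during the solution change. A damaged seal passes a large, nonselective current that reverses at 0 mV and swamps any drug effect. End the recording and exclude everything from the jump onward. Earlier data are usable if baseline and access were stable.

Before the next cell, park a pipette just above the coverslip and watch it at high power while switching solutions.

1. If the bath surges or the coverslip shifts, fix the perfusion. Match the lines at about 1 to 2 mL/min, clear bubbles, steady the suction and secure the coverslip.
2. If only the tip moves, tighten the holder cap, replace a worn O-ring, and anchor the pressure tubing with some slack. Keep manual valves off the air table.
3. If nothing moves but cells swell before the switch, measure the osmolarities. Keep the internal about 10 to 20 mOsm below the bath, and match the drug and control solutions.

Then run a sham switch between two lines of control solution on a cell. Once that stays flat, test the blocker early, after a few minutes of stable baseline. If switching still costs you seals, feed a single continuously flowing line from a manifold farther upstream and accept the slower exchange.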